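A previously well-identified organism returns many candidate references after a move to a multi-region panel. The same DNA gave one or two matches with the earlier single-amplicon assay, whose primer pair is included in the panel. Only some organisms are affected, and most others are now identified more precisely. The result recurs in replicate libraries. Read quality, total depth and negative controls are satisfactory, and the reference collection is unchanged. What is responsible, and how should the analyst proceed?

Most likely the combining step, if it uses a mixture model such as SMURF. This fits read counts, assuming each reference contributes equally to every region it amplifies. When PCR favours one region, the model can explain the surplus by adding references that amplify only there. Sequencing errors also recruit near-identical references. Resolution can therefore improve overall while reproducibly worsening for some organisms.

The analyst should reconstruct the whole community from each region alone and jointly, with identical settings, and compare the organism's candidates. Then count its reads by region, in both raw and processed data, since the original amplicon may instead be dropping out.

1. If that region alone restores the original matches, uneven counts and extra references amplifying in only one region point to the fit. Also check whether the software pools candidates or penalises partial references.

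2. If it is scarce in the raw reads, suspect size selection or a primer mismatch made costly by multiplexing. Run the pair alone and in the panel under the same conditions. Then raise its concentration, add a matching primer variant, or move it to a separate pool. Check the cleanup if the product forms but disappears.

3. If it is lost in processing, check primer assignment, truncation, merging and minimum counts. Shared settings can discard longer variants or trim off the distinguishing bases.

Keep the panel, provisionally use the least ambiguous run for each affected organism, and report every run's result. A shorter list is not necessarily correct, so check it against the other regions' reads and, ideally, an isolate's full-length Sanger sequence. Report unresolved cases at group level.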